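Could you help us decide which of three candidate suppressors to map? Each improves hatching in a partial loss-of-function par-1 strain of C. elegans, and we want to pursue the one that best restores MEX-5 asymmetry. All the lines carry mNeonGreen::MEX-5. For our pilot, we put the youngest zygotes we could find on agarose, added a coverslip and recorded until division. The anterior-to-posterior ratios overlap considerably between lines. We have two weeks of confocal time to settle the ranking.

Spend that time on zygotes that established polarity before leaving the mother. A coverslip compresses embryos even on a soft pad, and weak par-1 mutants compressed during polarization can give erratic gradients. Your lines may differ in that sensitivity, so uniform handling could rank them partly by how well they tolerate mounting. More young embryos would not resolve this.

1. Include wild type, the unsuppressed parent and all three candidates in each session, with coded labels.
2. Have the confocal and a 2% agarose pad ready before cutting adults in M9. Mount straight away and start a timer as the glass touches the pad.
3. Inspect immediately in transmitted light and write down the elapsed time. **Keep a zygote only if its maternal pronucleus was already traveling toward the paternal one at mounting, or it was further along but not beyond nuclear envelope breakdown.** Merely seeing both pronuclei does not qualify it.
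4. Make that decision for every line with fluorescence off. Discard young or ambiguous embryos and cut more worms instead of waiting.
5. Take a midplane image at envelope breakdown. Add one at pronuclear meeting where you can, but analyze it separately because shallow gradients may decay in mitosis.
6. Extract an averaged profile from a broad lengthwise stripe, with position expressed as a fraction of embryo length. From fixed anterior and posterior window means, A and P, calculate (A − B)/(P − B), taking B from untagged embryos. Include par-1 RNAi as a flat reference, expected near one.
7. Graph the ratios by mounting stage. If the earliest eligible mutants stand apart or scatter more, adopt a later cutoff throughout and verify it on new embryos.

Rank candidates by their improvement over the parent, with confidence intervals, leaving out the pilot. The staging rule is a cheap precaution drawn from a single phosphorylation-site allele. You can learn whether your parent strain needs it by comparing averages and scatter after early and late mounting, measured at one stage.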